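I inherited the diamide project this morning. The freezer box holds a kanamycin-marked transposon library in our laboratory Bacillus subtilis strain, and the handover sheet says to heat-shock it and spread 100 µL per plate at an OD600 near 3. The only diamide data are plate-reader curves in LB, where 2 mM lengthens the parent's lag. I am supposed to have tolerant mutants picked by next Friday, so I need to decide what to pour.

What do those curves actually tell me? A dense population recovers, probably by using the diamide up. I need single cells to grow while diffusion keeps replenishing it, and even 400 µM might prevent that.

My first guess is therefore 200 µM. I can't simply err low, because 100 µM could let satellites through. I'll pour 0, 50, 100, 200, 300 and 400 µM fresh, keeping the sheet's heat shock, kanamycin and inoculum. Whichever gives clean, discrete colonies at 40 hours becomes my screening dose. If only the zero plate grows, I'll titrate further down.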